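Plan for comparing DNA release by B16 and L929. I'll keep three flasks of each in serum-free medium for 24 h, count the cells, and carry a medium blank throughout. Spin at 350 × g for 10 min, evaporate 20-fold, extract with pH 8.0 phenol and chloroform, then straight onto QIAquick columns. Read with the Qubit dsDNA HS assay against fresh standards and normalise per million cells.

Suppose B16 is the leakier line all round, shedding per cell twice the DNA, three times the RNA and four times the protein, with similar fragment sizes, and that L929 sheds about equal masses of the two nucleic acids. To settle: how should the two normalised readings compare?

Let's put L929 at one unit of DNA and one of RNA per million cells. B16 then has two of DNA and three of RNA, and we can follow what reaches the reading.

Phenol at pH 8.0 leaves both nucleic acids in the aqueous phase, and silica can retain RNA, so without RNase we should expect some in the eluate. But the Qubit dye strongly prefers double-stranded DNA. If RNA gives roughly 5% of the signal per unit mass and all of it survives, we read 2.15 against 1.05, a ratio of 2.05. Even if RNA counted fully, we would get five against two, or 2.5. At these proportions, the realistic error is negligible.

Could the extra protein cost B16 some DNA? We are starting from serum-free medium, so even four times the shed protein should be a modest load for phenol and chloroform. It would take a substantial extra loss at the interface to erode a twofold difference, which is unlikely with a clean separation.

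Evaporation also concentrates salts and makes bicarbonate medium alkaline, which can weaken silica binding. We should add the usual binding buffer and keep the mixture at pH 7.5 or below, using sodium acetate if needed. Since both lines share the medium and have similar fragment sizes, the remaining losses should be proportional, lowering both yields while preserving their ratio.

We should therefore expect B16 to read about twice as high as L929 per million cells, after blank subtraction and with both readings in the assay's range. That reflects the DNA difference, and the extra RNA and protein should not appreciably shift it.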